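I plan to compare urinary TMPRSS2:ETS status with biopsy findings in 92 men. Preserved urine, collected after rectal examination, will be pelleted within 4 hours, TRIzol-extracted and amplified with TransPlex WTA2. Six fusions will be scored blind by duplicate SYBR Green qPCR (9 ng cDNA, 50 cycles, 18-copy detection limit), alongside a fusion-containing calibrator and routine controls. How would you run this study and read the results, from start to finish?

I would begin by standardising the examination, collecting first-catch urine before biopsy, and keeping it cool until pelleting. Extract and amplify in batches that mix patients, carrying a blank through each, and measure PSA transcript as well as a housekeeping gene to confirm prostate material.

Stray fusion DNA is worth sizing up. A library of roughly 5 µg supplies about 500 reactions, so 18 copies per well corresponds to about 10,000 in the library. With roughly thousandfold amplification, that means around ten starting molecules. Amplicon carried in beforehand could supply this, whereas contamination at setup must deliver about 18 copies to each duplicate. Contamination frequent enough to distort 92 results should also show in process blanks or no-template wells. With the calibrator and PCR products kept away from extraction and library preparation, I would not expect it to drive your findings.

The same arithmetic limits sensitivity, because a sediment with very few tumour cells may not supply those starting molecules. Duplicates from one library cannot reveal that loss, so a negative means only that no fusion was detected.

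Fifty cycles also exceeds what you need. Eighteen copies should cross threshold at roughly cycle 33 to 35, and one copy about four cycles later. Signals beyond 40 are mostly primer-dimer or other nonspecific products, which melt curves and a cutoff handle well.

I would go ahead, calling a fusion positive when both wells fall within the validated limit and match the calibrator's melt peak. Repeat discordant wells, sequence representative products, confirm unexpected positives from reserved RNA, and report PSA-poor samples as uninformative. Then unblind and calculate sensitivity, specificity and predictive values. Expect positives, mainly TMPRSS2:ERG, to be concentrated in men with cancer, with sensitivity of roughly half or less because many tumours lack fusions. A confirmed positive with a benign biopsy merits follow-up, since needles can miss tumour.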